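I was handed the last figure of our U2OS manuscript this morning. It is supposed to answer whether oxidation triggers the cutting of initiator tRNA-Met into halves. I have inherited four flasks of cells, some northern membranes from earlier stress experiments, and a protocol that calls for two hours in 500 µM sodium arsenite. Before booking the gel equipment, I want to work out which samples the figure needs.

My claim will be about oxidation, so I need cleavage that an antioxidant can prevent. The inherited protocol fails there, because N-acetylcysteine (NAC) stops neither arsenite's cleavage nor its freeing of RNases from RNH1. Some redox mechanism might still contribute, but I couldn't assume that.

I'll switch to 100 µM menadione and collect RNA at 2 hours. Menadione both frees the RNases and oxidatively disables RTCB, the ligase thought to mend nicked tRNAs. Arsenite manages just the former, hence its modest yield. Peroxide manages just the latter, and its nearly empty lane could persuade me that oxidation does nothing. I won't put arsenite on top of menadione, as that adds no yield.

My core lanes will be vehicle, 5 mM NAC, menadione, and menadione with NAC. I'll probe the 5′ halves of initiator tRNA-Met and tRNA-Gly-GCC, expecting NAC to erase the induction. Since NAC could simply be reacting with the drug, I also need a non-thiol antioxidant.

Next I want evidence for each event. For RTCB, I'll probe precursor tRNA-Tyr fragments, which reflect unjoined exons and may be visible by 15 minutes. For release, I'll express angiogenin with a C-terminal His tag for 48 hours, apply the stress, and immunoprecipitate the tag from cytoplasmic lysate. Blotting both proteins will tell me whether the ratio of RNH1 to angiogenin drops.

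A supporting panel can pull the events apart with 500 µM arsenite, 1 mM peroxide and the two together, where I expect the mixture to give the most halves.

Other groups have had mixed results, and these expectations come from single doses in one line. I'll therefore pilot the core lanes first and adjust dose and time if necessary. I also won't name angiogenin as the responsible enzyme unless I knock it down or out.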